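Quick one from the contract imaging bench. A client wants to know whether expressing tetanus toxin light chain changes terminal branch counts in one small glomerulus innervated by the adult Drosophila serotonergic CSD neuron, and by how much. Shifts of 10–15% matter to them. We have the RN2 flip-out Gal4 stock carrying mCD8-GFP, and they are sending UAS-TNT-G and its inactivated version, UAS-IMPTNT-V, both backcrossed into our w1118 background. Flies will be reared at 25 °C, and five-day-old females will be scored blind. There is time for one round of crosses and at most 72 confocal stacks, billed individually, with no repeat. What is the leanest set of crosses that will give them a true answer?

My instinct is to cross the driver to active and inactive toxin and take 36 stacks of each. Backcrossing deals with most background differences, using only five-day-old females fixes age and sex, and blind scoring handles my expectations. The flip-out will leave some brains unlabelled, but I can reject those before paying for a stack. Since the same Gal4 drives marker and toxin, labelled cells should express both.

What I am trusting is that the inactive toxin leaves the arbor normal. Its mutation disables synaptobrevin cleavage, but the neuron still makes a foreign protein throughout development, from a different insertion whose immediate neighbours survive backcrossing. I could ignore a small effect if I were looking for a doubling. Here, if both proteins raised counts by 12%, I would report no change, and if only the inactive line lowered them, I would credit the toxin with an increase. Nothing in those images would warn me.

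The client asks what expressing the toxin does, so I need a baseline without it. Could I simply replace the inactive line with w1118? Then a second UAS construct might dilute Gal4, dim the GFP and hide fine branches in the toxin group alone. The inactive line matches that burden and shows whether a change depends on protease activity, so each control has a job.

Going from 36 to 24 brains per group widens my errors by about 22%. If counts vary by 15% between flies, the interval on a difference is roughly plus or minus nine percentage points. That is marginal for a 10% shift, but I can report imprecision, whereas I could never detect a displaced baseline.

I will run three crosses, taking the RN2 stock to TNT-G, IMPTNT-V and our w1118, and image 24 females each, one stack per fly. I will report the toxin's effect against w1118 with its confidence interval, using IMPTNT-V to judge specificity. The inactive line may well be neutral, but I am not sure enough to stake an unrepeatable job on it.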